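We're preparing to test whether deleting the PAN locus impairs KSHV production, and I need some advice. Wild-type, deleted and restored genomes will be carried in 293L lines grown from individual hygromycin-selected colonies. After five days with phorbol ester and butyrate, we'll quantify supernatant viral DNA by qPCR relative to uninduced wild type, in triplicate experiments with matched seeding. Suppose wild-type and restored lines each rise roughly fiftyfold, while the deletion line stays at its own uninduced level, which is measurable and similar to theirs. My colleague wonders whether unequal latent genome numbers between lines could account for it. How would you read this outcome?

Your colleague is right that separately selected colonies can carry different numbers of episomes. But copy number should mainly scale output, so a line with fewer genomes would start lower and still rise on induction. Yours starts at a similar, measurable level and doesn't rise at all. Explaining a roughly fiftyfold gap would take near-complete genome loss, which is unlikely under hygromycin selection. Viral DNA per cell would readily confirm that.

The induction assay comes from naturally infected lymphoma lines, and it assumes that cells can reactivate and that released DNA reflects virions. Individual 293L colonies vary in inducibility, so an unresponsive clone is the more credible alternative, although the matching wild-type and restored responses make it less likely. A second deletion clone would cover this. Free DNA from dying cells could contribute to the baseline, but is unlikely to create a fiftyfold rise only in lines with an intact locus.

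I would read this as a real, severe defect in induced virus production, measured as released viral DNA, which copy number doesn't explain. Restoration ties it to the deleted region. Describe it as a requirement for the PAN locus, since that region overlaps K7 and the experiment doesn't isolate the RNA's contribution.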